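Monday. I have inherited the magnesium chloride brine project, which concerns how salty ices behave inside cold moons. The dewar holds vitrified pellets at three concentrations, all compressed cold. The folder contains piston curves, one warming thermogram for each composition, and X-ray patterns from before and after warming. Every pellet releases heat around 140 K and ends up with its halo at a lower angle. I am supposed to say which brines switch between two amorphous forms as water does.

Compare each brine's glass transition before and after it expands, and only then classify it. That has to be my plan, since a brine that merely softens and relaxes could have produced everything in this folder.

I will add pure water and a concentrated brine, then pressure-anneal the set (175 K at 1.9 GPa, down to 0.15 GPa at 140 K, quench). Each gets heated just beyond the exotherm without crystallizing, held for 30 minutes near 128 K, cooled, and reheated.

If the dense pellet has its own lower transition and the rescan has a different one, I have support for polyamorphism. If both runs share the strong brine's large step, relaxation is likelier. A big 140 K step on reheating settles nothing by itself, because transforming samples can have one too.

I also want diffraction every 2 K to look for coexisting halos or steady drift. Salt broadens halos enough to disguise a jump, so the calorimetry must agree.

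Labs disagree even about LiCl, so I must check on my two reference samples that this distinction works for magnesium chloride.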